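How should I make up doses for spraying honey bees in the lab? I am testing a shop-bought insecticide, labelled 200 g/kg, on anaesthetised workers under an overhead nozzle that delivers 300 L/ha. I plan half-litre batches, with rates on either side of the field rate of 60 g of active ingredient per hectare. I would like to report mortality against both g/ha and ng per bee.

Have the product and spray solutions assayed, and calculate exposure from measured concentration and measured deposit. The product assay matters most. Content is often within about a tenth of the label, but can be a quarter under or more than a third over. This shifts every dose, and neither weighing nor calibration exposes it. These sizes rest on thin evidence, so test your pack even if it is new.

1. Analyse three representative portions by validated liquid or gas chromatography against a certified standard. Confirm recovery and agreement, and rerun unexpected results.

2. Weigh out grams of product equal to 1000 × R × V ÷ (D × C), where R is target g/ha, V is batch litres, D is deposit in L/ha and C is assayed g/kg. Supposing C were 160, your field rate would need 0.625 g instead of 0.500 g.

3. Take a sample of each stirred solution at loading and analyse it. A mismatch points to settling, degradation, or a mixing or analytical mistake.

4. Spray and immediately weigh a disc at the start, middle and end of each series. Your 300 L/ha corresponds to 3 µL/cm².

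5. Multiply measured g/L by measured L/ha to get delivered g/ha, and verify that your series reaches 60.

6. Estimate ng/bee as 10 × delivered g/ha × 1.05 cm². This average apparent area applies to anaesthetised workers sprayed from one side, and varies by roughly half among products. For a dose specific to yours, freeze extra bees straight after spraying and measure their residues.

If the analyst is busy, freeze aliquots with spiked stability controls and correct the rates later. If you cannot get analysis, request a certificate of analysis for your lot, call the rates nominal and add a higher one to cover a shortfall. Assaying is less important when safety margins are very wide or you report only amounts of formulated product.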